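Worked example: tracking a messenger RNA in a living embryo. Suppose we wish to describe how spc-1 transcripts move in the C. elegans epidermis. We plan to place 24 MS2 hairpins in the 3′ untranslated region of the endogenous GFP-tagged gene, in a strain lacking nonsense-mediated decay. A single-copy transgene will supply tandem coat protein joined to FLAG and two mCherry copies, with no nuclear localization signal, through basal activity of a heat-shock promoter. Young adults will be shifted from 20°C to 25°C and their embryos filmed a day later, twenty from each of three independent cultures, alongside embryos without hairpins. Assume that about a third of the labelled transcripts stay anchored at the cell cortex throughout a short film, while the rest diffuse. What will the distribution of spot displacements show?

Start with how far each class moves between frames. A long transcript such as spc-1, loaded with ribosomes and coat protein, might diffuse at roughly 0.05 to 0.3 µm²/s. At 100 ms per frame, that gives root-mean-square steps of about 140 to 350 nm in the image plane. An anchored spot located to within 30 nm would appear to move about 60 nm. The classes therefore overlap at one frame but separate well over several. Mobile spots do blur and leave the focal plane within roughly a second, so they will be somewhat undercounted. That shifts the proportions without removing either class, provided you film quickly and before muscle twitching begins.

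Could the coat protein run out, or its background swamp the spots? As a rough estimate, 100 transcripts in a 200 fL cell offer 2,400 sites, equivalent to 20 nM tandem protein, which weak expression can plausibly supply. Even 50 nM free protein puts only about six molecules in a 0.2 fL focal volume, against up to 24 on a transcript. There is a useful working range, and the embryos without hairpins will reveal any aggregates masquerading as anchored spots.

Bound coat protein might also alter translation. However, it sits downstream of the stop codon, outside the ribosome's path, and the strain removes the nonsense-mediated decay that a lengthened untranslated region could provoke. A modest change in protein output would barely affect these step sizes. It would have to abolish anchoring or damage the epidermis to matter, and your premise already has a third of the labelled transcripts anchored. The GFP signal gives you a convenient check.

You should see a two-component distribution: a narrow peak near zero, set by localization error and slight cortical movement, and a broader shoulder or second peak from diffusing transcripts. With increasing lag, the anchored component will stay nearly fixed while the mobile one spreads roughly as the square root of time, until cell boundaries confine it. Expect the slow component to hold about a third of the spots, or somewhat more of the pooled steps because anchored tracks last longer.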